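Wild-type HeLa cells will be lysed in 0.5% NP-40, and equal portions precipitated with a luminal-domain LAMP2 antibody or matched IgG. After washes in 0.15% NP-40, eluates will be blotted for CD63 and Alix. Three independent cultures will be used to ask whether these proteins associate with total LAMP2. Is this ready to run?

Detergent might be expected to break up the complexes, but these concentrations are known to preserve LAMP2A's association with both proteins.

The bait does come in several closely related forms, and an antibody that gathers more than one can make one form's partners seem to be another's. That is the trouble with anti-LAMP2B ab18529, which also recovers LAMP2A, probably through cross-reaction, so that faint CD63 and Alix bands may be wrongly credited to LAMP2B.

Such a mistake requires a claim about a particular isoform. Yours concerns total LAMP2, and a partner of any isoform is a correct answer. Isoform blots and knockouts are unnecessary, so go ahead.

1. Save some input and run both precipitations as drafted.
2. Blot for LAMP2, CD63 and Alix.
3. Report reproducible enrichment over IgG as association with LAMP2.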